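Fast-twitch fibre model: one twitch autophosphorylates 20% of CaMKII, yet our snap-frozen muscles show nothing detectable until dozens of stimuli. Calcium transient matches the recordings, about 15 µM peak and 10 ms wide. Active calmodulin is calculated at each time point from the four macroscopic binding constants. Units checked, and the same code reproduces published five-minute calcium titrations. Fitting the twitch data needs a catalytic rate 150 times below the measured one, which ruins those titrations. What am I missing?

You're most likely missing calmodulin's binding kinetics. Macroscopic constants assume instant equilibrium, which suits five-minute titrations, but the C-lobe loads too slowly to fill during a 10 ms twitch. The N-lobe releases calcium quickly, so both are rarely full together. Your fitted catalytic rate is compensating for overestimated active calmodulin.

1. Restore the measured catalytic rate and integrate calcium binding to each lobe, using published rates consistent with your equilibrium constants to preserve the titrations.
2. Make calmodulin binding to CaMKII kinetic too, including slower calcium release from the complex, which lets activation accumulate across stimuli. Let partly loaded calmodulin bind and finish loading on the kinase, or you may now underestimate activation. Require two neighbouring active subunits for autophosphorylation.
3. If it still overshoots, add competition for calmodulin, then phosphatase activity.

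For a quick check, pass active calmodulin through a first-order lag of 50 to 100 ms. Single-twitch phosphorylation should collapse if the neighbour requirement is included. Compare predictions with your blot's detection limit.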